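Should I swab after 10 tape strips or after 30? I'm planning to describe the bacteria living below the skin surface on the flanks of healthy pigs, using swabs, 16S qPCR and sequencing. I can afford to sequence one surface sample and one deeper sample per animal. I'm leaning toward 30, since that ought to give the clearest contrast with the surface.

Your clearest contrast could turn out to be skin versus reagent contamination. On healthy human upper buttock, about 15 strips can leave no bacterial DNA detectable by swab and qPCR. Results vary between labs, and in pigs this is a risk to test, so don't assume either count works.

In three to five animals, swab separate patches after 0, 5, 10, 15 and 30 strips. Run qPCR with swab, tape and extraction blanks. Then sequence intact skin and the deepest level that reliably exceeds those blanks.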